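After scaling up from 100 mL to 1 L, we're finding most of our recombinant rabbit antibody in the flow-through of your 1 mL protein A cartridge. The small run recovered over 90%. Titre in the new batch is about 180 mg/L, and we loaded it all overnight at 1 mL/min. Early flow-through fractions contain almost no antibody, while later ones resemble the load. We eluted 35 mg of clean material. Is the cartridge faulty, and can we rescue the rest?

The cartridge is fine, and you should be able to rescue most of the rest. You loaded about 180 mg onto a column that has shown it holds about 35 mg, a normal capacity for 1 mL of protein A. Clean early flow-through followed by fractions resembling the load is just what saturation looks like. At a similar titre, the small run would have contained only 18 mg.

Roughly 145 mg should remain in the flow-through. Pool the fractions containing antibody, check the pH is 7 to 8, filter at 0.22 µm and keep it at 4 °C. Process it within a few days or freeze it, since medium that has stood overnight grows bacteria readily.

I'd use two 5 mL cartridges in series, loading at up to 5 mL/min, or one 5 mL cartridge run twice. Wash with 10 column volumes of PBS and elute as before, neutralising straight away. Alternatively, the existing cartridge will do it in about six cycles of 25 mg each, or roughly 140 mL if the pool is close to the original titre. Keep each flow-through until a gel shows it is depleted.

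For future batches, load no more than about 80% of the measured capacity. That is 28 mg per mL of resin, so a litre at this titre needs at least 6.5 mL.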